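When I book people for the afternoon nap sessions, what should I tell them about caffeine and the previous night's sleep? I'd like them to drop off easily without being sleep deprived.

Ask them to go to bed at their usual time, get up about an hour early while still getting at least six and a half to seven hours, and have no caffeine that day. With lights out between 1 and 2 pm, that is enough for most people to drop off. Anyone who normally sleeps only seven hours can keep their usual alarm.

The booking message could say: "Please keep regular sleep hours for three nights beforehand. On the day, get up at [time], don't nap, and eat a light lunch. Avoid alcohol for 24 hours before your visit, and skip coffee, tea, cola, energy drinks, chocolate, caffeine-containing painkillers and hard exercise that day. Take prescribed medicines as usual. It's fine if you only rest." That last sentence helps, because trying to sleep keeps people awake.

Ask about caffeine habits when booking. People who drink more than about three coffees daily may get withdrawal headaches, so either exclude them or allow one small cup before 8 am, consistently across sessions.

Send a reminder the evening before, since morning coffee is automatic. On arrival, record their sleep times and last caffeine, and rebook anyone who slept under six hours.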